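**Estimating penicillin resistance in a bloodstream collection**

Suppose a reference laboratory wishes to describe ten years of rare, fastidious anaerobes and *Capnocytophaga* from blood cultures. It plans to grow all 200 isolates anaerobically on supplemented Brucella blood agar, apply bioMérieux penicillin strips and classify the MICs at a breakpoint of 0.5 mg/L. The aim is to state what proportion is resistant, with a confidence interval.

A sound estimate requires a second test of the isolates that appear susceptible. Across these organisms, gradient strips detect only about half of the penicillin resistance found by agar dilution, the accepted reference. A confidence interval describes sampling error and leaves this shortfall untouched. Rechecking resistant isolates alone cannot expose it either.

For the second test, penicillin is incorporated at doubling concentrations around the breakpoint into Brucella agar containing 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. Each strip-susceptible isolate is spotted at about 100,000 colony-forming units, alongside reference strains. Plates are read after 48 hours of anaerobic incubation at 35 °C, or up to 96 hours when growth on drug-free controls is poor. The breakpoint stays at 0.5 mg/L. Then:

Resistance rate = (strip-resistant isolates + additional resistant isolates found on retesting) / all isolates.

No fixed multiplier can replace this work, since the discrepancy differs among genera. The laboratory should report the retested rate with its methods, and describe any strip-only figure as a probable underestimate.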